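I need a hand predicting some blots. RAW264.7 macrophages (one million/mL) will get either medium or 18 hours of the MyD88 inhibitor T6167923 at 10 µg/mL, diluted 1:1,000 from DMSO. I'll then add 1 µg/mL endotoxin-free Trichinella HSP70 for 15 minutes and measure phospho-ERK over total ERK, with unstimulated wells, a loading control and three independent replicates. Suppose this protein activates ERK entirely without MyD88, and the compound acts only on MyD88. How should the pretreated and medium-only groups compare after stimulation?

If I picture the macrophage, it spends 18 hours with MyD88 inhibited and 0.1% DMSO around it, then meets a protein that reaches ERK by another route. Fifteen minutes later it is lysed, too soon for newly made cytokines to feed back much through MyD88.

I wonder first about the DMSO, since the medium-only cells lack it. RAW264.7 cells generally tolerate 0.1% well, and it would have to shift ERK responsiveness substantially to mimic inhibition. That seems unlikely, although matching the vehicle is easy.

I also wonder whether the long wait changes the cell. Losing background MyD88 signalling could alter phosphatase levels or basal ERK activity, but unstimulated cells have little of that signalling to lose. Both groups also become denser and use up medium over the same period. I would expect any resulting difference to be small, and the unstimulated wells would show a baseline shift.

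So, on your assumptions, I expect phospho-ERK over total ERK to rise clearly above unstimulated levels, and to about the same extent in the pretreated and medium-only groups. Total ERK and the loading control should also be similar between them.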